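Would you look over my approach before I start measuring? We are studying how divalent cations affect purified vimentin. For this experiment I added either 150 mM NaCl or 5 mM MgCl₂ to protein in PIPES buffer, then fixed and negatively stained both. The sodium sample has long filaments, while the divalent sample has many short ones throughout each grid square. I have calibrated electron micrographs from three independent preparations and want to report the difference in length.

A stained grid shows only the material that attaches and survives blotting and washing. This matters for vimentin assembled with zinc, where grids can hold just a few irregular scraps although the reaction contains large bundles. Such reactions need to be made on a slide and examined unwashed by light microscopy. Your cation is magnesium, however, which gives short filaments that electron microscopy readily captures. Your well-populated grids fit that expectation, so go ahead with the images you have.

Code the files to hide the condition and select fields by a fixed rule across several grid squares. Trace the contour of each filament whose two ends can be identified. Decide beforehand how to treat crossings, and record how many filaments leave the frame, since excluding them will shorten the apparent NaCl lengths. Use wider views or montages if that happens often.

Plot the length distributions, calculate a median for each condition within each preparation, and compare those paired medians. Treat the preparations as your replicates, and state the salt concentrations and incubation time with the result.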